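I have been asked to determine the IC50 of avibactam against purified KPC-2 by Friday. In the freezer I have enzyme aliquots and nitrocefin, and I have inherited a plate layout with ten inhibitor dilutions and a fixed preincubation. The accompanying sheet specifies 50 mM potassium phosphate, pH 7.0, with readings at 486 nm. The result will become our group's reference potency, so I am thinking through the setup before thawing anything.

If I follow that sheet, avibactam will have a competitor in every well. Phosphate inhibits KPC-2 competitively at a Ki of about 7 mM, so 50 mM would give me a convincing curve with an IC50 severalfold too high. I will switch to 10 mM HEPES and 150 mM NaCl, keeping phosphate from my aliquots under 0.5 mM. First I will run nitrocefin saturation curves across 10 to 100 mM buffer, with NaCl holding ionic strength constant. If Km rises while kcat stays put, I need to work well below that buffer's Ki.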